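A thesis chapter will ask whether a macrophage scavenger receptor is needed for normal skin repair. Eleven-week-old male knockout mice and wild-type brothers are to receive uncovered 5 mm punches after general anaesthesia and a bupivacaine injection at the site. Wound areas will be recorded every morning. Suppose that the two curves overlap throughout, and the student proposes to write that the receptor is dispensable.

A closure curve reflects the drugs given at surgery as well as the animal's genes.

**Question 1. Would the overlap justify the student's claim?**

It would not. Bupivacaine at a mouse wound slows early closure and can mask a genotype difference, because equal doses need not affect genotypes equally. Masking is known for transglutaminase 2 knockouts in male 129 mice and should be considered possible for this receptor.

**Question 2. How can she check the drug in her colony?**

Since outcomes differ among labs, she should randomise wild types concurrently to bupivacaine or saline and follow days 0–5. Larger wounds with the drug are the warning to look for. Matching curves lower the concern, but only comparing genotypes without it excludes masking.

**Question 3. Which experiment belongs in the chapter?**

She should wound both genotypes together under general anaesthesia, with 0.9% saline replacing bupivacaine and identical pain relief approved by the veterinarian. She should then measure blind, express areas relative to day 0, and report area under the curve for days 0–5 separately from the complete course.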